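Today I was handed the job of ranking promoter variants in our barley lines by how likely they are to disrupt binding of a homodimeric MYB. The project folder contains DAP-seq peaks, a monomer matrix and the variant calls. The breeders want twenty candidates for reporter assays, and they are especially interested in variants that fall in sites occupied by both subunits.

My ranking can only be as good as my site map. If I define dimers as two monomer matches, I could lose the commonest class, because at gaps near 0–1 bp one half may prefer different bases altogether. Damaging variants in that half would look harmless.

So I need whole-site matrices first. Ideally I would learn them de novo from high-throughput SELEX with full-length protein and long inserts. With peaks alone, I can orient single monomer matches, look for enriched words at fixed flanking offsets, and build matrices from those subsets. That route is untested, so I will hold back peaks for validation.

I will scan those at p = 0.00001, divide hits by hits after shuffling, then change the informative bases of any unusual half and rescan. If matches barely fall, I may just be detecting the ordinary half. I also want better precision–recall on bound versus unbound windows, and a gel shift against a single-site probe.

Then I can rank variants by the score difference between alleles across all supported matrices. If the learned halves match the monomer, ordinary pairs will do.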